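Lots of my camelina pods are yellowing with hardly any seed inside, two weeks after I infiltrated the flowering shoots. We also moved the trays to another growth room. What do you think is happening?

My best bet is that the flowers failed to set seed, either from infiltration damage or from heat in the new room. Two weeks is too early for normal ripening.

Untreated plants that moved with them are the quickest test. If their pods are also empty, suspect the room. If they are filling, suspect the treatment. Without such plants, look at flowers that opened well after infiltration, since continuing failure points to the room.

- Infiltration injury usually leaves a band of bad pods with healthy ones above. Next time, treat at early bud stage, keep Silwet L-77 at 0.025 to 0.05% and vacuum to about five minutes, and remove covers within 24 hours.
- Heat approaching 30 °C or above reduces pollen fertility and seed set. Put a logger at flower height, where lamps can make it much warmer than the display says, and aim for 20 to 22 °C.
- Drying out or dimmer light can abort seeds after fertilisation. Check pot weights and match the old room's lighting.

Open a few pods too. Tiny, undeveloped ovules suggest failed fertilisation, while shrivelled brown seeds suggest later abortion.

Keep the plants and screen whatever seed matures, as it may still include transformants. Sow a backup now, and next round include untreated and buffer-only plants and keep everything in one room.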